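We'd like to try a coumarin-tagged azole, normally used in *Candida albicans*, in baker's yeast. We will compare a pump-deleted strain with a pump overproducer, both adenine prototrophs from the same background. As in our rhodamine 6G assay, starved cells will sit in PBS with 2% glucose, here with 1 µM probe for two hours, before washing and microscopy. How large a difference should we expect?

The fluorescent pigment of some adenine mutants is a common worry in yeast, but your strains won't make it. I would look instead at the exchange of probes within an unchanged protocol. Pumps can create a contrast only if the molecule would otherwise accumulate, and the requirements for that vary between molecules.

In *C. albicans*, this azole leaves even susceptible cells dark in buffer, probably because they aren't growing. I suspect that both your strains will be dark too, which could wrongly suggest that the pump ignores the probe. I can't be sure, or predict a ratio, because uptake differs between species.

Don't assume that rhodamine's conditions carry over. In *C. albicans*, it takes rich medium for the azole to reveal efflux differences. Test both your strains in PBS, PBS with 2% glucose, and YPAD, using 1 µM for two hours. For YPAD, first grow a 1:50 dilution for two hours at 30 °C. Choose the medium that labels the deletion strain but not the overproducer. Then run a time course and compare before any late surge, since this drug can increase its own uptake, probably through membrane damage.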